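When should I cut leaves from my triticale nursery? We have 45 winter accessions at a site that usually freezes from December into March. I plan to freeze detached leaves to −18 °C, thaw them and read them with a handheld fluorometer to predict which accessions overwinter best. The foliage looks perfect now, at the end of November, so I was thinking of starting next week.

Wait until late winter, after weeks of frost but before spring growth, and pick leaves that still look undamaged. Newly hardened foliage predicts survival weakly, perhaps because its membranes need natural freezing first, although that is unproven.

Then check the run by correlating accession means. Reaction-center density (RC/CSo and RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS) should each fall as dissipation (DIo/CS) rises. If any does not, collect again later. Otherwise, treat higher values as hardier, and confirm your main choices with whole-plant regrowth, since the check is provisional.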